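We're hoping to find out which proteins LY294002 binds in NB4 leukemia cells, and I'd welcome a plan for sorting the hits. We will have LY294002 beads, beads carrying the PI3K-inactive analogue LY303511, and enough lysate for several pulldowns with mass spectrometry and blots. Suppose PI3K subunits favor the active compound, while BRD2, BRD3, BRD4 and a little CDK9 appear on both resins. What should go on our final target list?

Most people would first subtract everything on the LY303511 beads, then explain any remaining BRD4 as a partner of CDK9. Both steps would discard real binders. LY294002 and LY303511 each bind the first bromodomain of BRD4 directly, and in HL60 extracts BRD2, BRD3 and BRD4 are the most abundant proteins on either resin. An analogue that is inactive against PI3K is therefore no blank for these proteins.

Define background with ligand-free beads instead. Split one NB4 lysate among those beads and three portions of LY294002 beads, containing vehicle, saturating I-BET151, or MgATP. Blot for BRD4, BRD2 or BRD3, and CDK9. You have support for direct binding if the BET proteins rise above background, are lost with I-BET151 while CDK9 is retained, and are retained when MgATP removes CDK9. Free LY294002 can't substitute for these competitors, because it would displace targets and partners alike.

To locate the site, follow with dose series of both competitors and then BRD4 mutants. Expect Y97A to abolish capture and Y390A to preserve it. While your competitions are pending, put all three BET proteins on the list as putative direct binders, without ruling out some indirect capture.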